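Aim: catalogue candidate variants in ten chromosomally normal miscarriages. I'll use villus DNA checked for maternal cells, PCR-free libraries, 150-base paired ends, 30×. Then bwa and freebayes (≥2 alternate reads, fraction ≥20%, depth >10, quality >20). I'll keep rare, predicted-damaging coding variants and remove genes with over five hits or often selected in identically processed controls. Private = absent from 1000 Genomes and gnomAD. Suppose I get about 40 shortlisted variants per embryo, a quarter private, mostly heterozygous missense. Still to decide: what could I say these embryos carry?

Let's begin with whether the private calls are real, since filtering for absence from databases also enriches for errors. Our weakest permitted call is about three alternate reads out of eleven, which could occasionally be an artefact. But at 30× with PCR-free libraries, most coding sites are well above that depth, and a true heterozygote has around fifteen supporting reads. Random errors seldom agree on one base, while the gene filters and identically processed controls remove many recurrent mapping problems. To overturn the picture, most of our ten private calls per embryo would need to sit near the thresholds. That is unlikely, and their depths and allele fractions will show us directly.

Next we ask whether the numbers are surprising. Any person carries hundreds of rare protein-altering variants, including roughly tens absent from reference databases, with more in underrepresented ancestries. Forty shortlisted variants, ten of them private and most heterozygous missense, is therefore credible. It is also what we could find in a healthy newborn, which limits interpretation without undermining a catalogue.

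We can say that each embryo carries about 40 rare, predicted-damaging candidate coding variants, mostly heterozygous missense, with about a quarter unreported in the database versions searched. Most should be real, although we should inspect the reads and confirm any we single out. Private does not mean de novo: we expect only about one new coding mutation per embryo, so nearly all will be inherited. The catalogue stands as planned, while attributing a loss to any variant would need parental genotypes and further evidence.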